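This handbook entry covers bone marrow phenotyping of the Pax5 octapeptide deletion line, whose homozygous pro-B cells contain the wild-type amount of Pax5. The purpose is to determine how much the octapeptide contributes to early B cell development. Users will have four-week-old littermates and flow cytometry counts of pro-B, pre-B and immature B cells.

1. Consider protein dose. Deletions that overexpress, such as those removing Pax5 CRD1, also need testing over a null, because their homozygotes differ from wild type in both domain and amount. This line has normal protein, so dose is already matched.
2. Intercross heterozygotes, which supplies homozygotes and wild-type controls in the same litters. No null cross is needed.
3. Stain and count both genotypes together with identical gates, so that handling does not create differences.
4. Compare homozygotes directly with wild type, and report any difference as the effect of removing the octapeptide.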